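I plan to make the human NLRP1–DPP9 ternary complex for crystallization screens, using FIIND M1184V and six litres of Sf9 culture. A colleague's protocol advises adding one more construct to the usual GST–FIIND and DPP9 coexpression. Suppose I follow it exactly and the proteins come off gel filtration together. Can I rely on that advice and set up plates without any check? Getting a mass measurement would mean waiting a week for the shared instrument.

Follow the advice if that construct is SUMO–UPA, but don't skip the measurement. In Sf9 cells, FIIND M1184V and DPP9 alone purify together, yet SEC–MALS reveals essentially only DPP9 dimer. Free UPA runs short, and coexpressing SUMO fused directly to UPA at residue 1213 supplies it. Experience varies from lab to lab, so run SEC–MALS on your batch and on a small one lacking the fusion. Roughly 250 kDa in the leading peak fits the ternary complex, while 200 kDa indicates DPP9 alone. Include SUMO–UPA, wait the week, and screen the heavier material.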